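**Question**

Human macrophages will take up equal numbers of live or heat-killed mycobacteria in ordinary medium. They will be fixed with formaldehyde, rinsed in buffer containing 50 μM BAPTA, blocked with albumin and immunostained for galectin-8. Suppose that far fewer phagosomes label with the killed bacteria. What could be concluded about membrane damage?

**Model answer**

A chelator appears alongside a marker that cells must recruit, and anything that disrupts a reporting step can imitate a change in the event reported. Similarly, a nuclear import inhibitor can deplete the tagged protein used to follow import, possibly by reducing its expression.

In living macrophages, BAPTA-AM can prevent Ca²⁺-dependent galectin-8 recruitment despite ongoing damage, making galectin-3 the appropriate marker. That requires chelator in the cytosol while recruitment is under way. Here it arrives after fixation, when galectin-8 is already crosslinked in place.

The ordinary reading therefore holds. Compare the fraction of galectin-8-positive phagosomes across independent experiments and, if the difference is reproducible, conclude that the killed bacteria cause less damage.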